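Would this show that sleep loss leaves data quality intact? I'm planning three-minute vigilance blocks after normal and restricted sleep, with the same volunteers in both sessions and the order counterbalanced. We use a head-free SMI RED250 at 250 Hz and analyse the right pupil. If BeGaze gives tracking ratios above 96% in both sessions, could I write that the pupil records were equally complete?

Best answer: People will mention that some eyes are harder to track than others, but using the same volunteers takes care of that.

Notice instead that your treatment could increase the very thing your metric disregards. If a measure of loss leaves out one class of events, and that class can stretch to hold gaps of any size, loss can grow enormously without moving the measure.

Sleepy people close their eyes for longer and let their heads droop. Where the software files those episodes under blinking, your restricted-sleep session will look better covered than it is. You could claim equal completeness while lacking precisely the drowsiest moments.

So no, those ratios wouldn't support that sentence. SMI doesn't treat blink-labelled samples as lost, and there is apparently no point at which a gap becomes too long to be called a blink. Go to the raw right-eye export, before interpolation, and count samples with a positive diameter and no blink label. Divide by 45,000 for each block's coverage, and extract its longest blink as well. Compare both between sessions before excluding anything. A 5,000 ms blink limit is a lenient first exclusion rule, but it will also catch real prolonged closures, so report the number of blocks it removes separately for each sleep condition.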